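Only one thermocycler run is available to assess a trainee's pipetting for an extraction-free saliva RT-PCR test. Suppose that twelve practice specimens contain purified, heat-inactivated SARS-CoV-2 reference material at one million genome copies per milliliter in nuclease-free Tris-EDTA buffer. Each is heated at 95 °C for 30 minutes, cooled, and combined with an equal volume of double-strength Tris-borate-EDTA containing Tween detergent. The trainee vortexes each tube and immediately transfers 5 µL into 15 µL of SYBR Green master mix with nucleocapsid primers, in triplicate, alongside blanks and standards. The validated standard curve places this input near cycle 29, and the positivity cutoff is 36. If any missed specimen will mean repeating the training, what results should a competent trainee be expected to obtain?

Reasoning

One million copies per milliliter is 1,000 per microliter, which becomes 500 after the equal-volume dilution, so each 5 µL transfer delivers about 2,500 copies. Random sampling at that level varies by roughly 50 copies, or 2 percent, and cannot plausibly produce an empty well. The seven cycles between 29 and your cutoff of 36 allow for about a 128-fold loss at ideal efficiency.

Thirty minutes at 95 °C sounds harsh for RNA, but these specimens are purified material in nuclease-free buffer. There are no salivary ribonucleases, and EDTA binds the metal ions that accelerate strand cleavage. Some heat fragmentation will occur, but a short PCR target only needs a short stretch to survive. Even losing three quarters of the targets would cost just two cycles.

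EDTA could also withhold magnesium from the enzymes. With standard recipes, the mixed specimen contains about 2.5 mM, which falls to roughly 0.6 mM in the reaction. Master mixes typically supply around 3 mM magnesium, leaving most of it available. The borate is diluted fourfold too, and Tween is generally well tolerated in PCR, so I would not expect enough inhibition to approach the cutoff.

Vortexing detergent can make foam, and pipetting immediately could draw a little air. However, delivering 4 µL instead of 5 costs only a third of a cycle, and delivering half the volume costs one. That could widen the triplicates slightly, but turning a specimen negative would take an almost complete failure to transfer liquid in its wells, which is the sort of error you want this assessment to catch.

A competent trainee should obtain twelve positives out of twelve, near cycle 29 or modestly later, with triplicates generally within about half a cycle of each other and blanks negative by your cutoff. I am confident that the risk of an undeserved miss is very low, so you can go ahead and use your single thermocycler run as planned.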